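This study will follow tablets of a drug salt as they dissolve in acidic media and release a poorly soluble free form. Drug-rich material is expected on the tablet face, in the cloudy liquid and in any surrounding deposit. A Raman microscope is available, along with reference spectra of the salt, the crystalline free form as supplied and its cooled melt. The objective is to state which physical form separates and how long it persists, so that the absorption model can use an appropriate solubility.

Material will be classified as amorphous only if its whole spectrum matches the melt and an independent test detects no order. A single band is insufficient because an unreferenced polymorph may share the melt's band position, even in particles that remain spherical.

1. Each of the three locations will be sampled separately at 5, 10, 20, 40 and 60 minutes and measured immediately while wet. We will log pH, since neutralization can redissolve the product.

2. Spectra, including 2850–3100 cm⁻¹, will be inspected for shifts, narrowing and new shoulders. Crystal references will average five orientations.

3. Every sample, including those matching the melt, will be tested for order. For an enantiopure drug, we will use second harmonic generation, rotating the polarization and confirming a narrow peak at half the excitation wavelength. Raman overlays will distinguish residual salt. If centrosymmetric crystals are possible, polarized microscopy or diffraction will be used instead.

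4. Suspected polymorphs will be checked by powder X-ray diffraction, with any drying recorded because it can change the form.

Runs will be repeated and reported individually, by location and time. Melt-like samples lacking an order test will remain unassigned.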